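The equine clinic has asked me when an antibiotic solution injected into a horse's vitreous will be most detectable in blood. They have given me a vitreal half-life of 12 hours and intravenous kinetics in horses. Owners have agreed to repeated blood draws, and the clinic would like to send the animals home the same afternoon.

I could miss the peak that way. An intermediate stage between vitreous and blood can drain almost as slowly as the vitreous itself. That evidence is mixed, and early peaks also occur, so I must check in horses. I'll simulate immediate entry alongside a transit compartment, dB/dt = k1·A − k2·B, where A and B are vitreal and transit amounts, starting with k2 near k1. I'll request frequent draws from the first hour through 36 hours, tapering to 72. Then I'll estimate k2 from plasma, holding vitreal k1 and the systemic rates fixed.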